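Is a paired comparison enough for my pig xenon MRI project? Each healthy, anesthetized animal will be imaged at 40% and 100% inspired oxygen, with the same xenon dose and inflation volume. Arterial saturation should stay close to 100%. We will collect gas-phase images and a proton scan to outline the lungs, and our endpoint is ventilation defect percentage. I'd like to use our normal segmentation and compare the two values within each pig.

Yes, your normal analysis suits this question.

Changing oxygen needs extra care when the result depends on xenon dissolved in red blood cells. In healthy ventilated pigs, that resonance drops by roughly 2 ppm between your two settings, despite full arterial saturation, and its signal relative to the membrane peak grows by about a fifth. Someone interpreting that frequency would need matched oxygen or a pig calibration against arterial oxygen pressure.

Your endpoint comes from gas-phase images. It counts the parts of the lung that receive little or no xenon, and the red cell peak never enters the calculation. Whatever makes that peak move, there is no shift for you to correct.

Register the proton mask to each xenon image, apply your usual intensity correction, and classify defects by the same rule in both conditions. Calculate 100 × defect volume / total lung volume, then subtract each pig's 40% value from its 100% value. Keep dose and inflation matched as planned, and report the mean paired difference with its confidence interval.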